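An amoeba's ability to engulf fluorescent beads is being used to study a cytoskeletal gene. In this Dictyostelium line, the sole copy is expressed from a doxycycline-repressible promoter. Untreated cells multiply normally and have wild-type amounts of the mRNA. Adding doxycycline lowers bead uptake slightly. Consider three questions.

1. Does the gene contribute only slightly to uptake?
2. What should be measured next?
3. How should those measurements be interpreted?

1. Replacing a promoter can impair a gene's function before any repression, even with normal mRNA and growth. The slight drop may therefore miss most of its contribution.

2. Measure uptake, with and without doxycycline, in wild type, this line and this line carrying a native-promoter copy.

3. First divide the untreated line's uptake by wild-type uptake. A shortfall that the added copy repairs counts toward the gene's role. Multiply that ratio by the line's treated-to-untreated ratio for the total effect, allowing for any drug effect on wild type.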